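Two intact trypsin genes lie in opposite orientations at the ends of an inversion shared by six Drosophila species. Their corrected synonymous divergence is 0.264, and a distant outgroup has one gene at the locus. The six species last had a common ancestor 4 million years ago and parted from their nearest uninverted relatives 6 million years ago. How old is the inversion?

Follow the locus forward in time. At T million years ago, one gene becomes two. Each accumulates neutral changes at r = 0.011 per site per million years, so their divergence reaches K = 2rT. Here T = 0.264/0.022 = 12.

Let the inversion occur I million years ago. If repair of staggered breaks made the second gene, I = T. If the inversion cut through an existing tandem pair, relocating and reversing one member, I < T. Both routes yield opposed copies, and both allow a single-copy outgroup. The second happens too often to discard as less parsimonious. Hence, without structural support such as copied intergenic DNA and truncated genes, divergence implies only that I is at most about 12, provided gene conversion has not erased differences since the inversion.

Inheritance supplies the tighter constraint. All six species received the inversion, so I is at least 4. Their nearest relatives lack it, so I is at most 6, barring ancestral polymorphism.

Report 4–6 million years for the inversion and roughly 12 million, with its uncertainty, for the duplication. The intact genes agree with that order of events, which you can test with a gene tree and by seeking adjacent copies in the uninverted relatives.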